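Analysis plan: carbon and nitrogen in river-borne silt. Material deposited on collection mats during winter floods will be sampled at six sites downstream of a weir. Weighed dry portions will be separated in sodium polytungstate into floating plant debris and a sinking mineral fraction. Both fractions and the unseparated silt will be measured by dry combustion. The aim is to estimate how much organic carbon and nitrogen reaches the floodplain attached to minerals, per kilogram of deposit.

The reagent will first be verified to contain negligible C and N. Mineral pellets will be aspirated, dried unwashed at 50 °C, weighed and homogenised. Each pool will equal measured concentration × salt-inclusive fraction mass / initial dry silt mass, which cancels dilution by salt.

Customary rinsing is omitted because it mobilises organic matter from sodium-saturated particles, with three washes removing roughly a tenth of total carbon in soils. As evidence for silt is lacking, spare replicates will be washed and compared with unwashed ones to estimate that loss.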